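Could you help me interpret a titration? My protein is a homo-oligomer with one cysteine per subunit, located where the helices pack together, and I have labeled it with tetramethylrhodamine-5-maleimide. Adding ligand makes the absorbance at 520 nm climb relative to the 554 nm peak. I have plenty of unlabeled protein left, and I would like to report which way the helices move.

Reporting that they approach could get the motion backward. That band comes from stacked dyes, and short-tethered rhodamines may stack better when a rigid bundle opens and lets them align. Evidence for this is limited, so calibrate the band against known states.

Judge separation by anisotropy, which energy transfer between neighboring dyes lowers. Titrate samples carrying 0.05–0.1 and 0.4–0.6 dye per subunit, and convert polarized intensities using r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH. Rising r at heavy labeling indicates separation, provided the sparse sample stays flat and lifetimes remain constant across samples and conditions.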